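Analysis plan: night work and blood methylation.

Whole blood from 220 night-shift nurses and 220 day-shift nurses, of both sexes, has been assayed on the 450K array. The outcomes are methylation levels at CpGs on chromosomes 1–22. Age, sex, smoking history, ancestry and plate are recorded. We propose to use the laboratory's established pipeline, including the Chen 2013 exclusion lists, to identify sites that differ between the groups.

The choice of exclusion list needs extra scrutiny when X or Y probes are analysed, because some polymorphic lists, including Chen's, have no entries on those chromosomes and leave them unscreened. All outcomes here are autosomal, and both lists cover the autosomes. The established pipeline will therefore be used unchanged.

1. We will import the raw intensities and review the control probes, including those for bisulfite conversion. Samples with poor overall signal or unresolved identity mismatches will be excluded.

2. We will restrict the data to chromosomes 1–22 using the manifest, then apply the laboratory's usual background correction and normalization.

3. Probes with detection p > 0.01 in more than 1% of samples will be removed, as will those failing the usual bead count rule. Men and women will be assessed together, since everyone carries the chromosomes being measured.

4. We will remove probes on the polymorphic list, because sequence variants can imitate methylation differences. We will then remove those on the cross-reactive list. This also addresses autosomal probes that bind sex-chromosome sequence and could produce spurious differences between men and women.

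5. Blood cell proportions will be estimated from the methylation data. At each retained CpG, we will regress the M-value on shift group, adjusting for age, sex, smoking, ancestry, cell composition and plate.

6. We will control the false discovery rate at 5% across retained probes and express effects as differences in beta value. The leading sites will be plotted to check for outliers or discrete clusters suggesting an unlisted variant.

7. The report will give the source and version of each list, all thresholds and the number of probes removed at each stage. It will state that the conclusions apply to autosomal sites.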